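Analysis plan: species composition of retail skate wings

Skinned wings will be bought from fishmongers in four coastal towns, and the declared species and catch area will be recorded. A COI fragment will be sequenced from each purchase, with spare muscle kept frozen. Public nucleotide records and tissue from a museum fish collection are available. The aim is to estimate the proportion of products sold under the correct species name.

Routine practice accepts the highest-scoring database hit above an identity threshold, but a misnamed reference passes any threshold when it matches perfectly. An honest seller could then be reported for substitution. References, including complete mitogenomes, will therefore be verified before products are scored.

We will list skates plausible in the supply chain, reconcile synonyms and tabulate COI coverage. Missing species will be sequenced from museum vouchers, because their absence lets a wrong hit go unchallenged. Several independently identified specimens will be sought for each species.

References and products will be aligned across the amplified fragment only, and a bootstrapped maximum-likelihood tree will be inferred. Records falling among another species, or far from their own, will be withheld until verified. Thresholds will come from the gap between within-species and between-species distances (differing sites divided by compared sites) in the retained set, and will be tested on withheld known specimens.

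Since skinned wings offer little morphology, assignments will be confirmed with ND2. Conflicting or unresolved products will be reported separately as provisional.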